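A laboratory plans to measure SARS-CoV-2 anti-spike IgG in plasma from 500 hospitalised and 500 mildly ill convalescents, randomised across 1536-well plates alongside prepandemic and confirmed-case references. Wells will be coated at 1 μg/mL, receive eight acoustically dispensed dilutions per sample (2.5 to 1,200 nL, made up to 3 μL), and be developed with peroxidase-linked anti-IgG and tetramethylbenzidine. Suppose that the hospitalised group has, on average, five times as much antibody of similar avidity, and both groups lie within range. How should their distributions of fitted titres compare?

If this comparison went wrong while the references looked fine, I would first suspect variation that a few reference wells cannot reveal, such as edge evaporation from 3 μL volumes or occasional failed nanolitre transfers. However, each titre draws on eight wells, and both groups are randomised across plates, so these errors add scatter without favouring either. Even a rough 1.5-fold error per measurement is only 0.18 log10 units, against a true difference of 0.70. With 500 people per group, it would slightly widen the distributions and barely affect their separation.

I would next ask whether the small amount of antigen, at most about 3 ng per well, could compress the difference. Limited antigen or substrate caps the signal in the most concentrated wells, but the titre comes from the curve's position along the dilution axis. With similar avidity, a sample containing five times as much antibody reaches the same signal with a fifth of the plasma, even if binding depletes the free antibody. Compression would matter if midpoints fell outside the 480-fold series, but both of your groups lie within range.

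You should therefore see the hospitalised distribution shifted to about fivefold higher titres, expressed as reciprocal dilutions. That is about 0.7 log10 units, 2.3 doublings, or nearly two steps of your series if it is evenly spaced logarithmically. The distributions will probably overlap because individuals vary widely, but the difference between groups should be clear and approximately its true size.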